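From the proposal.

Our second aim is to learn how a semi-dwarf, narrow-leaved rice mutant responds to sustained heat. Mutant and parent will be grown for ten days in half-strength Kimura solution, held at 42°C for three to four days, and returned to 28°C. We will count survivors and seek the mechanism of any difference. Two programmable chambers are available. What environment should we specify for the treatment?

From the review. These genotypes expose different amounts of evaporating surface, and the stress lasts long enough for a small daily water deficit to accumulate. Whenever subjects differ in how fast they lose water, a long test in hot, unsaturated air can sort them by that property. Here the narrow-leaved plants might stay hydrated longer, sending you after a protective pathway that doesn't exist.

Set one chamber to 65% relative humidity and the other near 100%, and put both genotypes in each. Rice of this age can die of shoot dehydration with its roots in solution, and humid air can rescue some of it, probably because conserving water counts for more than evaporative cooling. Humidity thus governs how much of your score is water retention.

Use about 50 seedlings per group, keep the solution ample, and swap chamber assignments between three independent runs. Measure stomatal conductance, and follow leaf relative water content for 36 hours or more. Attribute to water loss the part of the advantage that disappears in saturated air, provisionally, and pursue other mechanisms if some persists.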